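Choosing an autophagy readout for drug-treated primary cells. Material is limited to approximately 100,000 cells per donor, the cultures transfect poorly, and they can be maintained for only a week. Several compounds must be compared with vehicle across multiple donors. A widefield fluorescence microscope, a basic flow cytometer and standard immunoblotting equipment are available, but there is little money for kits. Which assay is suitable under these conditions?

Use endogenous LC3B immunofluorescence, counting puncta per cell with and without bafilomycin A1. It needs few cells, no transfection and no kit.

Seed about 3,000 cells per well in an imaging 96-well plate, giving roughly 30 wells per donor. That covers vehicle, five compounds and a starvation control, each in duplicate with and without 100 nM bafilomycin for the last two hours. Fix in cold methanol, stain for LC3B and DAPI, and count at least 100 cells per condition at 40x or higher using CellProfiler.

The increase with bafilomycin estimates flux, separating induction from blocked degradation. Treat donors as your replicates.

For suspension cells, use LC3 flow cytometry after a mild saponin wash to remove soluble LC3-I. Immunoblotting would consume too much material.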